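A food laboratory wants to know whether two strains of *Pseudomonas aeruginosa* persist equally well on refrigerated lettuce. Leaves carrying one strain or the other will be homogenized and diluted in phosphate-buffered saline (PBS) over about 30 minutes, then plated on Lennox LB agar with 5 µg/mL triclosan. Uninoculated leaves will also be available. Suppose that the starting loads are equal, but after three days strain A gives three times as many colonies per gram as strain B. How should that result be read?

Begin with what produces a colony. Let N be the viable cells per milliliter of homogenate, v the volume plated, D the dilution factor and r the fraction that form colonies after handling. The expected colony number is

C = N × r × v ÷ D.

For equal leaf masses, volumes and dilutions,

C(A)/C(B) = [N(A)/N(B)] × [r(A)/r(B)].

Reading the colony ratio as a persistence ratio therefore assumes equal recovery. Triclosan resistance does not ensure that. In young broth cultures of *P. aeruginosa*, PBS handling followed by this agar leaves r at roughly 0.2 to 0.75, depending on strain, for unknown reasons. That spread is wide enough to create a threefold difference. For cells from lettuce it is a risk, and those values cannot serve as correction factors.

To isolate N, we need a plate without this loss. Vogel–Bonner minimal (VBM) agar without triclosan recovers PBS-handled cultures as well as plain LB agar does. This leads to the following procedure.

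1. Process uninoculated leaves and plate them on VBM. Background colonies would add to C, so confirm that they are suppressed.
2. Spike leaf material with each strain, and process portions in PBS and in LB with the real timing. Work promptly with LB, which permits growth.
3. Plate full dilution series on both agars, in three independent runs.
4. Estimate relative recovery for each strain and liquid as the triclosan count divided by the VBM count.

If the counts match and fall tenfold per dilution, the original protocol can stay. If triclosan counts drop, change the agar. LB processing is an option only if this check shows that it removes the loss, since its benefit in mixed samples isn't established.

Until then, the threefold gap does not show that A persists better. Repeat the comparison on VBM, with the background control, and judge persistence from those counts.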